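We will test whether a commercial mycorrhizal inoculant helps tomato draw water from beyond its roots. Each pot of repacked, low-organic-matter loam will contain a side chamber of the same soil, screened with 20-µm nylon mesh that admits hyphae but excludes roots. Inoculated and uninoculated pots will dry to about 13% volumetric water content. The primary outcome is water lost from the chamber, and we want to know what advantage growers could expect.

Before comparing treatments, we will measure how much the mesh restricts flow in our soil. In drying loam it impedes water even with soil packed against both faces, so inoculated minus uninoculated depletion could overstate the advantage. The fungus may only restore flow that undivided soil would allow anyway.

Replicate fungus-free cores, with and without mesh at mid-height, will carry tensiometers 1.25 cm above and below that level. They will dry at similar evaporation rates across the experimental moisture range. A larger potential difference with mesh will indicate a barrier. Values beyond tensiometer failure, around −80 to −150 kPa, will be marked as extrapolated.

Using the retention curve, we will convert the lower readings into predicted chamber water contents, with and without mesh, at each treatment's pot moisture. Uninoculated chambers should match the mesh prediction. Inoculated chambers matching the other would neither prove restored flow nor exclude further benefit, since larger plants also draw more water and cores differ from pots.

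If mesh has no effect, we will compare treatments directly over the calibrated range. Otherwise, we will report depletion against both baselines and will not present the whole difference as a benefit to growers.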